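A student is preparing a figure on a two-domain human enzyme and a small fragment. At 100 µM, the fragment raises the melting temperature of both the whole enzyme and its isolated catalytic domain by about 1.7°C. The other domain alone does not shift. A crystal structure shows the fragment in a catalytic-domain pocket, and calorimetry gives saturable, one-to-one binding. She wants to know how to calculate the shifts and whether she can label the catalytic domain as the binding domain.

Assign the site to the catalytic domain, because the structure locates it and calorimetry establishes stoichiometric binding in solution.

The expected melting pattern follows from that site. A ligand at free concentration C that binds only folded protein multiplies that state's statistical weight by 1 + C/Kd. Unfolding then costs an extra RT ln(1 + C/Kd), where R is the gas constant and T is absolute temperature. Constructs containing the pocket should therefore melt later. For each construct, calculate ΔTm = Tm(fragment) − Tm(matched vehicle), and plot it with replicate uncertainty.

Trouble arises when a 1–2°C shift lost on truncation is the only evidence, since detergent can imitate it. That case requires concentration-matched detergent on every construct and independent evidence of saturation. Detergent effects run in either direction and differ between laboratories, so they must be checked on one's own protein.

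Here the site is already established, and specific ligands can give small shifts. The student can label the figure as planned without further experiments.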